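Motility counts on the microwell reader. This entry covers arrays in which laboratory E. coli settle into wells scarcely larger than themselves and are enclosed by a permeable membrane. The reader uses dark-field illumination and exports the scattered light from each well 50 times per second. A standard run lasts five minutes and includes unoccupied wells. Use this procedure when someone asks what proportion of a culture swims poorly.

1. Export the full time series for each singly occupied well. A tightly enclosed swimmer can move vigorously, go quiet for a long spell and then resume. One score per run hides this, so even a repeatable two-peaked histogram can exaggerate the number of poor swimmers.

2. Slide a 5-second window along each series, dividing its standard deviation by that of an unoccupied well. This ratio, M(t), preserves changes within a cell, and everything below depends on it.

3. Run dead and nonmotile cells under matching conditions, because values from other optics will not transfer. Keep sample cells that resemble them, or you will remove part of the group being counted.

4. Combine the M values with equal weight per cell, so that no cell dominates. If two modes emerge, fit two Gaussians and use the intersection of their weighted densities as the threshold. Otherwise, report the distribution without classes.

5. Inspect individual traces. A cell that occupies both levels shows that low motion can be temporary.

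6. Record each cell's quiet-spell lengths and its fraction q of windows below threshold. Start with q above 0.9 for persistently slow, below 0.1 for persistently fast, and switching in between. Vary these untested cutoffs and the window to see whether they matter.

7. Report the three fractions, the run length and how many persistently slow cells match nonmotile controls. The persistently slow fraction answers the request. List mean q separately, because it measures time spent slow.

8. Compare with the whole-run estimate, since the bias is not established for this reader. Reanalyze shortened runs too. A fraction that keeps shrinking with duration is an upper bound and calls for longer runs.

9. Bootstrap cultures and cells, because overlapping windows are not independent.

10. State the well dimensions. Geometry may alter switching, and M is not a calibrated swimming speed.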